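A physiologist who deletes an inhibitory receptor subunit from adult mouse hypothalamic neurons naturally assumes that they will remain alive and overactive. Over weeks, however, they can die, probably from too much excitation. The animal's obesity is then put down to changed signalling when it may come from missing tissue.

Someone silencing inhibitory cortical neurons with light likewise expects brighter to be better. Yet strong suppression can wipe out responses to sound and leave the circuit firing in bursts, possibly concealing what those neurons normally contribute. Both experimenters have driven a system past its tolerance while interpreting it as intact.

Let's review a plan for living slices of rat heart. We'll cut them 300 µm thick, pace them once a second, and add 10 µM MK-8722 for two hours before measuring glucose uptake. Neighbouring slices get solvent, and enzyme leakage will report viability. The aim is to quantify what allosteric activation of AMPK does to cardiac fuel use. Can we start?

Once more we have a strong exposure, untested in this preparation, and an interpretation that needs everything else to keep working. If something underneath fails, its failure enters our measurement. For the neurons and the circuit, substitute mitochondria. Should they falter, AMP can rise and switch on AMPK, and we would credit allostery with too much uptake. So the error would be an exaggeration, whereas in cortex it may be a masking. And although a survival check suits the hypothalamus, here we must test function.

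In cultured muscle cells, MK-8722 depresses respiration at 10 µM but not detectably at 1 µM. For heart slices, indirect activation is a suspicion, so test 0.1 to 10 µM over the full two hours. Select the lowest concentration giving strong phospho-ACC and phospho-raptor, regard rising AMPK phospho-Thr172 as a caution, and check that oxygen consumption at your chosen dose matches the solvent control.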